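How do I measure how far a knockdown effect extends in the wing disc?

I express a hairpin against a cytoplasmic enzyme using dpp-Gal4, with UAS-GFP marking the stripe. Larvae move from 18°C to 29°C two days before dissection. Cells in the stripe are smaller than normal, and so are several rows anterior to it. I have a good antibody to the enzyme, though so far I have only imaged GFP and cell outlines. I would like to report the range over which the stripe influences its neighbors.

Most people measure outward from the GFP edge, but that edge may lie inside the territory that has lost the enzyme. Your small neighboring cells could be experiencing RNAi themselves. Gal4 activity below the reporter's detection limit may supply enough hairpin, and earlier activity may leave lasting depletion.

The ovarian driver c587 illustrates the problem. Its GFP marks escort and early follicle cells, while its knockdown also reaches cap cells, even in flies reared at 18°C and warmed to 29°C only as adults. That evidence is qualitative and involves few proteins, so dpp-Gal4 needs its own map.

1. Predict depletion in the stripe, and regard the adjacent rows as unknown.

2. Stain for the enzyme after precisely the schedule used for cell size measurements, alongside driver-only controls. Score the whole pouch. Locate cells using a landmark independent of Gal4, such as the compartment boundary revealed by Ci staining.

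3. Divide the pouch into bands parallel to that boundary. In each, calculate (RNAi intensity − background) / (control intensity − background), using the corresponding control band because baseline levels may vary. Choose a distant internal reference only after confirming that it retains normal staining.

4. Repeat with a nonoverlapping hairpin, and stain discs taken before the shift. Normal cell size at 18°C does not rule out depletion. Gal80ts can reduce early knockdown, but it will not suppress weak activity after warming.

5. Overlay cell size on the protein map, and attribute the phenotype to the entire depleted region. To single out the stripe, use another driver or a spatially restricted rescue, again validated with the antibody.

The staining outside the stripe matters most. If the small cells there have lost enzyme, they do not demonstrate an effect at a distance. If they retain normal levels, measure the range from the edge of protein depletion.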